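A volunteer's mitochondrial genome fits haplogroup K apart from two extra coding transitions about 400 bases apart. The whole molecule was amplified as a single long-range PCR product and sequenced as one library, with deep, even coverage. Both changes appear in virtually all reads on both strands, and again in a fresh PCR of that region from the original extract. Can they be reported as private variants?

Ordinarily one repeats the unusual region and accepts what reproduces, which leaves the source of the remainder untested. That matters when separate PCR products are joined: each could come from a different person, and the odd one might alone be correct, so both sides need retesting from the extract.

Here, one product supplied the entire genome. It follows that there were no fragments to exchange, and that confirming this region ties the same product to the volunteer. The ordinary repeat is therefore sufficient. Report both changes as private variants within K.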